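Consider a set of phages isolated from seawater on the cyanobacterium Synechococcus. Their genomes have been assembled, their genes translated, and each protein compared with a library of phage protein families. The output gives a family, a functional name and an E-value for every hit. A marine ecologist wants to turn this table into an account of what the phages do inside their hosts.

Ordinarily one adopts the top hit's name, but this treats two claims as one. Families are made by clustering similar sequences and are then named, often from annotations of a few members. A correct transfer therefore requires both true membership and an accurate name. The E-value addresses only membership. Additional relatives inherit the same name, so their agreement cannot test it.

It follows that we need evidence that bypasses the naming step. Phages usually fill certain roles once, so we look for duplicates. Folds constrain function, so we search all proteins against known structures, requiring convincing matches beyond a small domain. Cooperating genes often cluster, so we read the neighbors. Because genomes are mosaic, position cannot decide alone. When structure and context converge on another function, we substitute it, document the change and check that essential roles remain covered. When they conflict, we report uncertainty.

Thus phrog_800, called "terminase small subunit" in PHROG's September 2021 release, becomes a putative deoxynucleoside kinase in Kuttervirus. It duplicates a role filled by the distant terminase pair, lies among nucleotide metabolism genes and matches kinase structures. Its activity remains inferred, and each marine protein needs its own assessment.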